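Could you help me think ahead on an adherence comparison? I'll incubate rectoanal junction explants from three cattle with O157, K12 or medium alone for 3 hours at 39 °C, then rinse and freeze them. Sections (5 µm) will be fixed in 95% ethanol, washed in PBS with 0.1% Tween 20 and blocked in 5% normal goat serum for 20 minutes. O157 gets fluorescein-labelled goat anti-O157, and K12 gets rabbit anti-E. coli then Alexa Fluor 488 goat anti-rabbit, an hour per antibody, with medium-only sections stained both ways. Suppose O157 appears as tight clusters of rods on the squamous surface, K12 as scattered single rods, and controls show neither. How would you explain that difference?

The first thing to consider is whether antibody sticking nonspecifically could mimic adherent bacteria. Binding to tissue or resident flora should also appear in the medium-only sections, which come from the same animals and are stained both ways. Those are clean, and your signal has the shape of rods, so it can be attributed to the added strains. Direct and indirect staining may differ in brightness, but that wouldn't rearrange single cells into tight clusters.

The strains also share the same incubation and rinsing, leaving their own behaviour as the natural explanation. O157 carries adhesins that K12 lacks, and three hours at 39 °C allows a few divisions, so clusters can form both by bacteria sticking together and by daughter cells staying where they arose. The images won't identify which adhesin is responsible.

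I would read this as a real strain difference: O157 adheres to the squamous epithelium in aggregates or microcolonies, while K12 shows only the sparse, individual attachment expected of a weakly adherent laboratory strain.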